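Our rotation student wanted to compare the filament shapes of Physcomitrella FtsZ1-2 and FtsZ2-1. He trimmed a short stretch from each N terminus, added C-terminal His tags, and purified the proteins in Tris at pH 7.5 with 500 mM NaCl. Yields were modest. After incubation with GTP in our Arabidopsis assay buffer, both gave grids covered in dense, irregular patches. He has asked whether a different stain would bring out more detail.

Restaining is unlikely to help, because the patches are probably aggregated protein. Neutral pH and abundant salt both precipitate these isoforms, and sodium also inhibits them. The Arabidopsis conditions do not transfer.

I would rebuild the constructs with cleavable N-terminal His₆-SUMO, deleting 86 residues from FtsZ1-2 and 42 from FtsZ2-1, and autoinduce at 22–25 °C.

The buffers matter most. He should extract into 25 mM glycine-KOH pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, adding 0.5 mM GDP for cleavage. Which dialysis buffer suits each isoform is unsettled, so he should compare pH 9.5 with 150 mM KCl against pH 10.5 with 50 mM KCl, keeping whichever leaves more protein dissolved after centrifugation.

For assembly, he needs sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. He should incubate 7.5 µM protein with 5 mM GTP for 5–10 minutes at 25 °C, adsorb for 30 seconds, wash three times with water and apply 2% uranyl acetate. FtsZ1-2 should give straight bundles and FtsZ2-1 thinner, mostly curved filaments, neither appearing without GTP.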